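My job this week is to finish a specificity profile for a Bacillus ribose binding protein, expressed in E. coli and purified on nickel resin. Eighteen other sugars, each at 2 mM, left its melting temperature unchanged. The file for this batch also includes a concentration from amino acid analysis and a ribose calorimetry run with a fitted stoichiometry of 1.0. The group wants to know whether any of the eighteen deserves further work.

With so many blank wells, I first ask whether the pocket was available. Proteins of this family can keep a metabolite from the expression host, particularly a common one that binds tightly. They can then seem indifferent even to millimolar ligand, and I would have to dialyse repeatedly and redo the plate before believing it.

The ribose titration answers that question. This protein has one site, its concentration was measured accurately, and the same batch accepted one ribose per molecule. Essentially all the sites were therefore empty and functional. Substantial occupancy would have pulled the stoichiometry well below one. I have no reason to add dialyses or risk refolding a good preparation.

I will analyse the screen normally, comparing each curve with its buffer control and using about 2 °C as the threshold for follow-up. None of the eighteen reaches it. My report will say that they gave no detectable stabilisation at 2 mM and that none stands out for further work, with the usual qualification that a melt can miss weak binding.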